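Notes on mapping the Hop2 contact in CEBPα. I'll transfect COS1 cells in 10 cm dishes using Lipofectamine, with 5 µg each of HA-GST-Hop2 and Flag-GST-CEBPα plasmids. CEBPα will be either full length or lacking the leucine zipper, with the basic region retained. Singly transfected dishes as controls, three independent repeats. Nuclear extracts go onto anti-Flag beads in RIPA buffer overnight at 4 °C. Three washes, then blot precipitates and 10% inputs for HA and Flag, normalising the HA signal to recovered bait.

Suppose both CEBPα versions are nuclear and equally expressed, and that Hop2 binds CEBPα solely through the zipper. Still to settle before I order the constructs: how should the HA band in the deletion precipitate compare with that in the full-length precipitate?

The HA band should persist in the deletion precipitate, and it could be nearly as strong as with full length, even though Hop2 binds only through the zipper. The reason is that both constructs carry GST, which forms a stable dimer.

When the two fusions are made in the same cell, some HA-GST-Hop2 will pair with Flag-GST-CEBPα through the tags alone. Deleting the zipper leaves that contact intact, and GST dimers should survive RIPA and three washes. Full length can therefore recover Hop2 through both the zipper and GST, while the deletion still recovers it through GST. The deletion band may be weaker, but I can't predict the ratio, and I could easily misread what remains as evidence that the zipper is dispensable or that there is a second binding site.

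My controls would not expose this. Singly transfected dishes test for sticking to the beads and antibody cross-reaction, but they never contain both GST fusions. Normalising to bait and repeating three times would only measure the artefact more precisely.

Could overexpression in COS1 also force an association that the native proteins would not make? That bears on a claim about endogenous complexes, but here I am taking zipper binding as given and comparing two equally expressed baits in the same cells. It is no reason to change the host for a mapping experiment.

I'll order HA-Hop2 and Flag-CEBPα, full length and zipper deleted, without GST. If GST is needed for purification, it can stay on one partner only. I'll keep the single transfections and inputs, and add HA-Hop2 with an unrelated Flag-tagged nuclear protein to define background. With those constructs, full length should give a clear HA band and the deletion should fall to background.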